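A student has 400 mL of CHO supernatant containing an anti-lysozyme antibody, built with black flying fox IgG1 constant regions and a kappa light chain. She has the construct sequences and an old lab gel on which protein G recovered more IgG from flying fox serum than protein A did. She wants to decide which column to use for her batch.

The usual inference, that the serum winner suits the clone, confuses an average with its components. Below capacity, serum recovery is R = Σ fᵢrᵢ, where fᵢ is each subclass's share and rᵢ its captured fraction. A low R permits a high rᵢ for one subclass, and her clone depends on that term alone. This explanation remains untested in bats, but black flying fox IgG1 does purify on both resins.

She should therefore start with protein A and check the flow-through for heavy chain. For an untested Fc, she should first compare its CH2–CH3 contact residues with human IgG1.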